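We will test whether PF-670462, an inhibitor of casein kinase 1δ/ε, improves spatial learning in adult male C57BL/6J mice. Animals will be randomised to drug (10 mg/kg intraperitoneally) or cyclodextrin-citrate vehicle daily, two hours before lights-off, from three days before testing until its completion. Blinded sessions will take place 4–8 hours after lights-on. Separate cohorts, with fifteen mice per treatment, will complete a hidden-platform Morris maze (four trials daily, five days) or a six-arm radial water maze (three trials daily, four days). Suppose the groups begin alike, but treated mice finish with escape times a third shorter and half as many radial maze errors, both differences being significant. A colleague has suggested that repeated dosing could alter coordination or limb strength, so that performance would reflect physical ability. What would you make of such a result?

Escape time depends on swimming as well as knowing where to go, so your colleague's suggestion is reasonable for that measure. To cut times by a third through speed alone, though, treated mice would need to swim about 50% faster, which is a very large gain for healthy adults. Impaired strength or coordination would generally slow them down. The groups also begin alike after three days of dosing, and testing comes 18–22 hours after each injection, when little of this short-lived drug should remain. Most tellingly, radial maze errors count wrong choices, and stronger limbs would not readily halve those. Treated mice could make fewer entries by floating, but then they would not escape sooner. Swim speed and path length from your tracking would confirm this without another experiment.

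I would also consider the body clock. Inhibiting casein kinase 1δ/ε delays circadian rhythms, so the groups could be tested at different internal times even after the drug has cleared. However, the light cycle keeps pulling the clock back, and at this dose I would expect an offset of roughly an hour or two at most. Your sessions sit in the middle of the light period, so both groups would still be in their rest phase. Explaining the result by wakefulness would need a much larger shift, or an implausibly steep change in maze performance across a small part of the day.

I would take the result as good evidence that this PF-670462 regimen improves spatial learning in these mice. Similar starting performance followed by better scores in two tasks and separate cohorts, including a measure largely independent of speed, makes physical ability an unlikely explanation. Whether the benefit arises through the clock or through other actions of the drug would be a separate question.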